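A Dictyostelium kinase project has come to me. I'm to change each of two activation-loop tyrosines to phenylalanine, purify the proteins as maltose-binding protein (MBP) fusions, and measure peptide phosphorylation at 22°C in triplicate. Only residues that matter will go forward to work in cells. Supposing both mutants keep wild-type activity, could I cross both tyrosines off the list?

I would be trusting an absence of effect, seen only in an already altered protein. Added bulk can change how much leeway a protein has, so a further change may pass unnoticed even though the starting construct seems normal. I remember that worms with fluorescently tagged LIN-28 look fine, but the tag saps enough activity to cancel the effects of overproducing it. Genetic elements that restrain its production then seem unnecessary.

My tyrosines could be written off like those elements, although by another route: MBP might hold a marginal mutant in working shape. We would then drop the very residue worth studying. That's conjecture for an amoeba's enzyme. Still, one plant kinase has a loop mutant that is active on MBP and close to inactive on GST, with wild type active on both, and triplicates can't detect that.

So nothing gets crossed off under one tag. I'll purify both mutants, wild type and a dead control with each tag, and also assay cleaved samples, remembering that folding differences may outlast cleavage. After subtracting the dead control's rate, I'll express each mutant relative to its own wild type. Any tyrosine whose verdict changes with format stays on the list.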